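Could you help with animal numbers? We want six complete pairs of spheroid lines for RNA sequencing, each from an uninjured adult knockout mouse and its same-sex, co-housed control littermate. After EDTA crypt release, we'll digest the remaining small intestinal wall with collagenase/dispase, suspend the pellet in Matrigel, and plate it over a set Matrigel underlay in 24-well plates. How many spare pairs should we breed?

Most people would first budget for differences in sex, litter and cage, but your pairing already controls those.

I would look at how the cells begin their life in culture. They go from an enzyme digest straight into suspension in a matrix, with no time to settle on a surface. Some adult cells start growing poorly that way, possibly because spreading acts as an injury signal that rouses them from quiescence. Whole preparations then fail, and the losses get accepted as variation between animals.

Your underlay won't prevent this, since the cells are held in the gel above it. Expect spheroids from about one mouse in three. If failures are independent, only one pair in nine will be complete, and you would breed over fifty pairs to get six.

Most of that loss is avoidable if the cells attach before they are covered. Set 150–200 µL Matrigel in each well, add the washed pellet in about 250 µL liquid EGF/Noggin/R-spondin (ENR) medium, and leave it for one hour at 37°C. Gently remove the liquid, cover with 100–150 µL Matrigel, and let that set. Give ENR with 10 µM Y-27632 for 48 hours, then basal medium. Most or all mice should be productive, though the evidence comes from one laboratory. Pilot a few this way before fixing your spares, and if any fail, check the attachment step before breeding more.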